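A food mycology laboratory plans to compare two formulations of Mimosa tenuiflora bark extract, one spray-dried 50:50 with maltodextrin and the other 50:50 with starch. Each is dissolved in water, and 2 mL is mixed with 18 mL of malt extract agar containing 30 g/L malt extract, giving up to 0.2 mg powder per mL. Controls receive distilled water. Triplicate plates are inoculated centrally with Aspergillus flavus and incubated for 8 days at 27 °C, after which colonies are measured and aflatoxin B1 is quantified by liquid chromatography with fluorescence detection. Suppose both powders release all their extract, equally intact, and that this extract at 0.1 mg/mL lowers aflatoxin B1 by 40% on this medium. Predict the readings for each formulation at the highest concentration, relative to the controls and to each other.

At the highest concentration, each formulation supplies 0.1 mg/mL extract and 0.1 mg/mL carrier. The water controls lack carrier, and the fungus can digest both maltodextrin and starch, so could the extra carbohydrate alter aflatoxin production? The medium already contains roughly 30 mg/mL malt extract, mostly maltose and other carbohydrates. Either carrier adds only about 0.3% to that, far too little to shift growth or toxin output noticeably. Both sets of plates receive the same dose of intact extract, so any effect on colony size should also be shared. Both formulations should therefore give aflatoxin B1 readings of about 60% of the control, with no difference between them beyond replicate scatter.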